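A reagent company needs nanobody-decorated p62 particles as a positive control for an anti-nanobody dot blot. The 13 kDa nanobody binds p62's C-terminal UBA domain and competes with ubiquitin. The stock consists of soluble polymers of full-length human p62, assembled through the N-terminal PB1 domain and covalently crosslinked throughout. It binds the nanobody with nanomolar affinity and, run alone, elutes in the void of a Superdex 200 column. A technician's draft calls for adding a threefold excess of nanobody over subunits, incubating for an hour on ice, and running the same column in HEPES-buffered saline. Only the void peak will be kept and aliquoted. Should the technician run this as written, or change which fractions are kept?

We are relying on the particles staying large once decorated, so we should ask whether the nanobody does anything besides bind. It competes with ubiquitin, and if ubiquitin chains were holding these assemblies together, it could disperse them into later fractions. But ours are built through PB1, at the other end of the protein, and are covalently crosslinked throughout. Even if binding disturbed UBA dimers or changed the subunits' conformation, the polymer could not come apart. Nor should it clump, since a monovalent nanobody cannot bridge particles.

The crosslinker has a possible side effect of its own, because modifying lysines can spoil an epitope. Here, though, we are told that this stock binds with nanomolar affinity, so the site has survived. Some sites may be buried, but a positive control only needs plenty of detectable nanobody, and full occupancy is unnecessary. At ordinary preparative concentrations, a threefold excess and an hour on ice should load the accessible ones.

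Then we have the column, which dilutes the sample and removes free ligand as well as sorting by size. Some nanobody may dissociate on the way, although tight binding and densely packed UBA domains favour retention and rebinding. The excess, at 13 kDa, will elute far behind the void, so collecting later fractions would mainly add the material we want to remove. Very large particles can lodge on a column, but we already know that these come through, and decoration adds only about a quarter to their mass.

HEPES-buffered saline contains nothing likely to strip the nanobody or interfere with spotting. Any nanobody released after aliquoting stays in the tube and still reaches the membrane. The void could also contain aggregated nanobody, but we have no reason to expect much from a small soluble domain kept on ice.

We should have the technician run the draft as written and keep only the void peak. We can be confident that it will contain the decorated particles, with the excess nanobody well separated.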